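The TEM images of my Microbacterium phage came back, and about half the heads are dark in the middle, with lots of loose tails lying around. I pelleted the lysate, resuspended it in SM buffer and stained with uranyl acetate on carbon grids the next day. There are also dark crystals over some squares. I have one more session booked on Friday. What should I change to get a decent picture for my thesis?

Your best bet is a fresh lysate, handled more gently. Dark heads are usually empty capsids filled with stain, and together with loose tails they suggest damage from pelleting and resuspension. The crystals are probably uranyl acetate, either undissolved or precipitated by residual salts.

- Make a fresh, filtered lysate, ideally at 10^10 PFU/mL or more, which you can put straight onto grids.
- If you need to concentrate it, spin at about 20,000 g for an hour at 4 °C. Let the pellet soak overnight in gelatin-free SM with 1 mM calcium chloride, without vortexing. Titre before and after, since a large loss of total PFU implicates this step.
- Adsorb 5 µL onto a glow-discharged grid for a minute, wash briefly on two drops of water, stain for 30 seconds and blot. Avoid phosphate, which precipitates uranyl.
- Use 1 to 2% uranyl acetate, filtered or spun just beforehand, and pipette from the top.

Bring grids of both unpelleted and concentrated phage on Friday, plus one stained with neutral 2% phosphotungstate in case the acidic stain is responsible. If the unpelleted sample is just as broken, the lysate may simply contain unassembled parts, so search thinly stained areas for intact particles. You only need one good field for the figure, and ten to twenty intact virions for measurements.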